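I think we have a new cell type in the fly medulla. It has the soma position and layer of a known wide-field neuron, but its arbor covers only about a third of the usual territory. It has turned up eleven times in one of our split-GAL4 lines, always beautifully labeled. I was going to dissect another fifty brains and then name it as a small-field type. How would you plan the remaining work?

Put that effort into a second driver. Your line may be truncating the known neuron, and fifty more beautifully labeled brains would carry the same defect. Nobody knows how common this is.

Start by checking whether other recognizable types are smaller in your line than elsewhere, which would point to the line. Next, use a driver with two different hemidrivers and the same reporter and protocol, identifying the cell by soma and tract. Accept the small arbor only if it recurs independently. Meanwhile, call the form putative, because reduced size alone should not define a type.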